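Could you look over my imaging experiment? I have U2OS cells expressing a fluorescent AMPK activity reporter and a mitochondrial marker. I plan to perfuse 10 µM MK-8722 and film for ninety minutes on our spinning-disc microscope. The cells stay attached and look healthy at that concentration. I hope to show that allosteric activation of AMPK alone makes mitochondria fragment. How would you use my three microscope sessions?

Spend the first session finding a lower dose. At 10 µM, this compound can inhibit respiration in cells that look perfectly well. Energy stress activates AMPK through AMP and can itself fragment mitochondria, and your reporter cannot tell you why the kinase became active.

Image separate dishes across 0.1 to 10 µM, adding vehicle and phenformin dishes for reference. Lyse matching dishes and probe phospho-ACC, phospho-raptor and phospho-Thr172. You want the least drug that gives robust reporter and substrate responses with hardly any Thr172 increase. Expect roughly 1 µM or less, but trust your own series, as that estimate comes from only a few cell types.

Use the second session to film fragmentation at that dose. Be wary if it occurs only at concentrations where Thr172 rises.

In the third, compare cells expressing wild-type γ1 or AMP-insensitive R299G in place of the native subunit. Fragmentation driven by direct binding should persist in the mutant. If it weakens, AMP sensing is probably contributing. An AMPK knockout would block both routes.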